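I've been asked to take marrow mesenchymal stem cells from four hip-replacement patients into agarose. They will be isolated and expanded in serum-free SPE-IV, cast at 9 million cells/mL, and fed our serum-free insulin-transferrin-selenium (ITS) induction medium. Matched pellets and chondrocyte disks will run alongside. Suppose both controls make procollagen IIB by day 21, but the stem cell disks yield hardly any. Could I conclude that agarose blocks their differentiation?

Each control differs from my test in one respect, so neither tells me whether this cell type can live in this arrangement. A cell that relies on attachment may thrive in a clump and die in isolation, while a hardier one manages either way. My pellets keep their contacts, and my chondrocytes are the hardier cells. I could therefore report a block in differentiation when the real failure was survival, and abandon a usable gel.

So I couldn't draw that conclusion. Marrow stem cells raised without serum can die in agarose on the very ITS medium that serves both controls, although the attachment explanation is unconfirmed. With 5% SPE-IV present throughout induction, they can survive and differentiate there.

I'll give each donor's disks that supplement from the first feed and keep an unsupplemented set for comparison. Around day 10, I'll do live/dead staining on undigested gels, since releasing the cells may itself kill some. At day 21, I'll score procollagen IIB among live cells only.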